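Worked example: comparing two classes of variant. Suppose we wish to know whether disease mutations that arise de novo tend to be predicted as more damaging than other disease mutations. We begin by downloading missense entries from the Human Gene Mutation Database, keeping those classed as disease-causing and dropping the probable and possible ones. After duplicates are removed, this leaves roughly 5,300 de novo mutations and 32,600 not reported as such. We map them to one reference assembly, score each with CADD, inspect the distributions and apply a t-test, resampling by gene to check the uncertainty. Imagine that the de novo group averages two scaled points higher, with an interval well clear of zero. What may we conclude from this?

It helps to follow a variant on its way into your table. A de novo change arises in a gamete or early embryo and need only allow its carrier to survive to diagnosis. An inherited one has passed through carriers who reproduced, often because it is mild, late-acting or recessive. Neither changes while waiting to be curated and scored, so a real difference is plausible.

Its label is less secure, since a de novo variant whose parents went untested lands in your other group. That mixing would generally shrink the gap. The two routes also sample different genes and diseases. Resampling by gene guards against a few genes driving the result, but does not make this a within-gene comparison. That limits the explanation without undoing the difference.

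You might also wonder whether the gap is peculiar to CADD. An artefact would require its errors to differ systematically between groups, yet both contain rare, disease-causing missense variants scored identically, and CADD was not trained on these disease labels. Other predictors share much of its conservation information, so they would probably change the size more than the direction.

You may conclude that, among these catalogued disease-causing missense mutations, those reported as de novo are predicted by CADD to be modestly more damaging on average. Two scaled points corresponds to about a 1.6-fold more extreme genome-wide rank, and the distributions will overlap heavily. This answers the question posed, although it does not measure clinical severity or show that arising de novo makes a given variant more harmful.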